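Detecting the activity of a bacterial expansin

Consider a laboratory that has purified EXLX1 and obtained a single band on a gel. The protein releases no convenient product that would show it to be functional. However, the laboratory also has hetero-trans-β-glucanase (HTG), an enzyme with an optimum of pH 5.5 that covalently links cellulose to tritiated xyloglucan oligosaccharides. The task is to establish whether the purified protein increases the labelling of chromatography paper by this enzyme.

Begin at pH 4.5, and let the contrast between reactions with and without expansin decide the final pH. Although enzymes are normally assayed at their optimum, EXLX1 gives no significant enhancement of HTG at 5.5, and sound protein can appear inactive. Enhancement is greatest at 4.5 and moderate between 6 and 6.8. This behaviour cannot be predicted from expansin's own broad pH range. It has been established only in vitro for this pair of proteins, so a scan belongs in every new application.

Bovine serum albumin (BSA) is the second requirement. It seems to stop HTG from becoming fixed to cellulose, a service that any added protein might otherwise perform. The action of expansin persists even when BSA is in roughly thousandfold excess.

1. Prepare sodium succinate stocks that give pH 4.5, 5.5, 6 and 6.8 after mixing with phosphate-buffered saline in the assay proportions.
2. For each pH, moisten triplicate 20 mg portions of alkali-treated, washed paper with 20 µl of the saline alone, and three more with saline containing 400–800 ng of expansin. Prepare parallel blanks for inactive HTG.
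3. Start each reaction with 10 µl of 0.45 M succinate containing HTG, 0.1% BSA and 1 kBq of oligosaccharide.
4. Keep the sealed vessels at 22°C for 24 hours, using an amount of enzyme that remains in the linear range. End the reaction with 30% formic acid.
5. Strip noncovalently held label in 6 M NaOH, first at 20°C for 12 hours and then at 100°C for one hour. The hot step demands alkali-resistant vessels and face protection. Leave the paper in running water overnight, and scintillation-count it.
6. Calculate R, the net counts with expansin divided by the net counts without it. Retain the pH at which R is consistently highest, provided that the counts stand well above background.

An authentic response increases with expansin dose, tolerates additional BSA and is lost when soluble xyloglucan is substituted for paper. Expansin incubated without HTG should leave only background radioactivity.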